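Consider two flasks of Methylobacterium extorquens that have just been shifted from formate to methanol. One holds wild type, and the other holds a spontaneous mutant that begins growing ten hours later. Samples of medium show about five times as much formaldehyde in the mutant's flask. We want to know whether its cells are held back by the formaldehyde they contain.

In a simple model, release per cell equals k × (inside concentration − outside concentration), where k describes ease of escape. Raising either k or the inside concentration enriches the medium, so external readings cannot establish buildup.

We must therefore open the cells. Inoculate near OD600 0.2 for sufficient signal, and throughout the lag, bead-beat drained pellets in volume V. Purpald gives lysate concentration L. The amount LV came from N cells of mean volume v, so inside concentration equals LV/(Nv).

Pair this with colony counts. Exceeding wild type while dying supports toxicity, whereas matching it and surviving suggests carbon loss.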